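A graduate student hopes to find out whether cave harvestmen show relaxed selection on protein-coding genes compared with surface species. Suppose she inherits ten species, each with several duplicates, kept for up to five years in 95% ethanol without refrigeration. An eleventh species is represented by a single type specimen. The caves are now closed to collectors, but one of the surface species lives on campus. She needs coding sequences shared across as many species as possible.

**Question 1. Why would it be a mistake to rule out RNA from this collection?**

She could be giving up thousands of genes. Cobweb and huntsman spiders stored for years under the same conditions can yield sequenceable RNA. Their high-quality extracts provide a few thousand shared single-copy orthologs and roughly 90% of the conserved arachnid genes in the BUSCO set, perhaps counting incomplete ones. Harvestmen might retain useful RNA too.

**Question 2. How should she test her material?**

She should use a few stored duplicates of the campus species, spanning the storage ages, with a newly caught individual as the control. Each animal is dried on filter paper, ground in a 1.5 ml tube over liquid nitrogen, and extracted with 900 µl of TRIzol and 8 µl of glycogen.

Next she inspects the extracts by capillary electrophoresis and keeps the best. The full trace matters more than the integrity score, which is distorted by a natural 28S rRNA break in many arthropods. She makes cDNA, amplifies it, prepares libraries, selects fragments of 500–700 bp and reads 250 bp from each end.

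For analysis, she can assemble with Trinity, reduce redundancy with CD-HIT at 90% identity, annotate against published arachnid data, and filter out food and microbial transcripts. Orthologs can be assigned with HaMStR, using OrthoDB and OMA groups and an E-value below 1e-20. She records the screening pass rate and compares complete BUSCOs and ortholog totals after subsampling to equal depth.

**Question 3. Which specimens should she then commit?**

Grinding destroys the animal, so the type specimen requires a nondestructive method, and every other species needs a retained voucher. If the fresh control works and the stored animals fail, she should sequence DNA, since the caves are closed. If the stored animals perform nearly as well as the control, she should try the same workflow on the expendable duplicates, holding some back for failed extractions.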